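A hasty reader of a pocket-mapping program might declare a low-scoring receptor site useless for drugs. But the customary cutoff comes from soluble proteins, and many real receptor pockets miss it, probably because rival sites draw away the simulated probes. A pass mark borrowed from one class can hide another.

**Exercise**

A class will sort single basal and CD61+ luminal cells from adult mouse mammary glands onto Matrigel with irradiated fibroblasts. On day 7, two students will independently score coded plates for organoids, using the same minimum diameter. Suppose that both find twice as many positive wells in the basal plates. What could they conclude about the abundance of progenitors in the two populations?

**Solution**

One pass mark is being applied to unlike classes, so failure may reflect weak expression of a property that is really there. Diameter corresponds to the pocket score, large basal clones to the soluble proteins, and small luminal clones to the rejected receptor pockets. Inspection overlooks about half the productive luminal wells, so equal progenitor frequencies could produce this entire difference. Coding the plates cannot prevent that.

The students can conclude only that basal cells form visible organoids more often. To compare progenitors, they must replate every well separately, including those scored empty, on irradiated fibroblasts in colony medium with 10 µM Y-27632 at 5% oxygen. After 6–7 days they should count colonies and report two quantities: frequency, which is the share of wells yielding any, and output, which is each clone's colony count divided by the fraction plated.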